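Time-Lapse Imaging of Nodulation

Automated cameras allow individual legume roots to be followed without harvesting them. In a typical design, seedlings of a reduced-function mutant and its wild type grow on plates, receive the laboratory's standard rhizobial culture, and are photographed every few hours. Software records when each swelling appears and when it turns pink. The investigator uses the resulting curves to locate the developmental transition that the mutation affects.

Frequent imaging measures a delay precisely, but it cannot reveal how much of that delay depends on the bacterium. With a less compatible strain, a weak mutant may stall at initiation, although a better partner would carry it on to a later defect. The wild-type curves may look ordinary in both cases.

The imaging run therefore needs four groups: each genotype with the standard strain, and each with a highly compatible strain. For Medicago truncatula A17, Sinorhizobium medicae WSM419 is a suitable comparison for the less effective S. meliloti 1021. Equalize inoculum densities and randomize plate positions. For every plant, extract the time to first swelling, the time to first pink nodule and the final pink fraction. Examine companion roots under a microscope, since cameras miss infection threads and young primordia.

Calculate the difference between genotypes within each strain, and test whether the two differences agree. Defects present with both partners can be credited to the allele under these growth conditions, while those that shift are reported as strain-dependent. How often such shifts occur is not well established.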